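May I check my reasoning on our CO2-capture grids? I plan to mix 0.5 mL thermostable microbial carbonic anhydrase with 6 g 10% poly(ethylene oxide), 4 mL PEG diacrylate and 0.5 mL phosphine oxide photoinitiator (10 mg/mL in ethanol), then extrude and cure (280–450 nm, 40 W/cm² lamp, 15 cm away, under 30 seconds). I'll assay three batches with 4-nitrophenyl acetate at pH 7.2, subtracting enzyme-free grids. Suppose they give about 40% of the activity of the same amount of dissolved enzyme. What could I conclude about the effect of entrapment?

The lamp's range reaches down to 280 nm, where tryptophan absorbs, so I wonder first whether the light itself could account for your loss. To do that, it would need to deliver a substantial dose at the short end of the range. But curing lamps put most of their output in the UVA and violet, which the phosphine oxide absorbs and this protein barely does. The 40 W/cm² should also be the rating at the source, with far less arriving 15 cm away, and exposure lasts under 30 seconds. A thermostable enzyme should tolerate the brief warming too. I would expect direct light damage to be minor beside a 60% drop.

So I think your reading holds. With background hydrolysis subtracted and three batches agreeing, you can conclude that entrapment by this procedure leaves about 40% of the dissolved enzyme's esterase activity. I would call that apparent retained activity, since it includes the slower delivery of substrate through the gel and need not mean that 60% of the enzyme is dead.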